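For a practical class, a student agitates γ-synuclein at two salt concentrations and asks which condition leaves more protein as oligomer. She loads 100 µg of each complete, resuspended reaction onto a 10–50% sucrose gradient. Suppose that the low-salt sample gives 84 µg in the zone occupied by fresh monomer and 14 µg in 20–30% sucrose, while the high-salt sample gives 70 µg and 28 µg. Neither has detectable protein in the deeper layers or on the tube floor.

Question 1. When would a gradient alone be unable to measure oligomers, and does that apply here?

Answer. The difficulty arises when protein collects in 40–50% sucrose or below, since dense oligomers can travel as far as fibrils. Fibrils must then be removed beforehand by centrifugation in sucrose-free buffer. Here those positions are empty and 98% of each load is accounted for, so an extra spin would have nothing to resolve.

Question 2. How should she calculate the compositions?

Answer. She should read them directly, dividing the mass in each zone by the mass recovered. At low salt, oligomer is 14/98, or about 14%, and monomer is about 86%. At high salt, oligomer is 28/98, or about 29%, and monomer is about 71%. Neither contains detectable fibrils.

Question 3. What may she conclude?

Answer. The high-salt reaction contains about twice as much oligomer that survives the run and moves beyond monomer. Tiny or fragile assemblies may be scored as monomer. Independent reactions, analysed in the same way, would show whether the difference is reproducible.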